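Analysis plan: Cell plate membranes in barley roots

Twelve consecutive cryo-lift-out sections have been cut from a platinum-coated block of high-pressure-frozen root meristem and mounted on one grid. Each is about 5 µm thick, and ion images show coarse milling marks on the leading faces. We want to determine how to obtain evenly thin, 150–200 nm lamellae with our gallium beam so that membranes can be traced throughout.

Before any polishing, the section tops will receive about 20 seconds of organometallic platinum. Sectioning left them bare, and polishing through bare tops appears to groove the faces even at low current, causing patchy coating and curtaining. We will then polish each face through its cap at 1 nA, coat that face for about 60 seconds, and thin.

Because the evidence is qualitative and experience elsewhere is inconsistent, one section will go first. We will proceed if its cap outlasts polishing and cryo-TEM shows a gapless front layer with few streaks.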